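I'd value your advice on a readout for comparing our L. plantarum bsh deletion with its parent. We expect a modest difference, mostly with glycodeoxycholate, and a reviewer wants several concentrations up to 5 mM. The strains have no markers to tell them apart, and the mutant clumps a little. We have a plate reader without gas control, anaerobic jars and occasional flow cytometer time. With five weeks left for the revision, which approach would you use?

I'd measure plating efficiency on GDCA agar in your anaerobic jars, testing the strains separately and normalising each to its own count on bile-free agar. That needs no markers and largely cancels the mutant's baseline clumping. It also avoids OD, which is unreliable here because GDCA and the deoxycholate released by the parent can precipitate, mimicking growth.

Use MRS agar with 100 mM MES at pH 6.5 and 0, 0.5, 1, 2, 3.5 and 5 mM GDCA, added from filtered stock after autoclaving. Grow both strains to the same phase, wash in PBS with 0.05% Tween 80, vortex hard and check dispersal under the microscope. Pilot with 10 µL spots of tenfold dilutions, then spread 100 µL in duplicate at the informative dilutions, aiming for 30 to 300 colonies, since spots can miss a twofold difference. Incubate at 37°C for 48 to 72 hours with both strains in each jar. Photograph the plates and measure colony diameters too, as a modest defect may show only in size.

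Spend week one on the pilot and weeks two and three on five or six independent cultures per strain across at least three days, leaving two weeks spare. Analyse log plating efficiency for a strain by concentration interaction, with day as a block. Include taurocholate as a comparison and a complemented strain if you have one. The mutant may do better, because deoxycholate can be more toxic than its conjugate.

If the pilot shows no separation, switch to killing in buffered broth, with counts at zero, one and three hours. Check first that it stays pipettable with and without cells, since about 2 mM GDCA can gradually gel Gifu anaerobic medium, though other broths may differ. If yours thickens, try 1 mM and keep the higher doses on agar. Competition with strain-specific qPCR can resolve smaller differences, but needs validation, and the parent's enzyme changes the bile that both strains experience. I'd keep the plate reader for concentrations that stay clear and fluid, using sealed plates, and skip cytometry because clumps and precipitate distort event counts.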